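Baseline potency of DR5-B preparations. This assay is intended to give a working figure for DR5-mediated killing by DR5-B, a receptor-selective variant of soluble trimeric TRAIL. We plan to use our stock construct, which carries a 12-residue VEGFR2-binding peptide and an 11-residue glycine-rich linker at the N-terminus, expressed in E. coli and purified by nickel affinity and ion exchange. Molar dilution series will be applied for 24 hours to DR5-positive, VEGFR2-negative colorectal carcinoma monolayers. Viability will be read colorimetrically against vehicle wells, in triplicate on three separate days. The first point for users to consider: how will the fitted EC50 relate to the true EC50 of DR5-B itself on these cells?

If this figure turned out wrong despite clean vehicle wells and agreement across days, I'd look first at the protein, because every well receives the fusion and none receives unmodified DR5-B.

Could the peptide contribute its own activity? Binding VEGFR2 could tether the ligand to cells and strengthen DR5 clustering, which might lower the EC50 severalfold. But these cells lack VEGFR2, so that route is closed.

Could the extra 23 residues obstruct DR5 binding or trimer assembly? The receptors bind in grooves between TRAIL subunits, and the N-terminus generally tolerates additions much larger than this. With a flexible linker as well, I'd expect little interference. Molar dosing accounts for the added mass, provided the fusion's molecular weight is used.

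The least visible possibility is aggregation, since DR5 responds strongly to higher-order clustering and a small oligomeric fraction could exaggerate potency. Still, the extension isn't a designed oligomerization domain, ion exchange provides some further cleanup, and nothing described suggests that this stock aggregates more than ordinary DR5-B. A size-exclusion trace would check that, but I wouldn't assume a shift.

I therefore expect the fitted EC50 to approximate that of DR5-B itself on these cells, probably within ordinary assay variation of roughly twofold. It is a reasonable working figure for 24-hour killing, recorded as measured with the fusion and with concentrations consistently expressed as monomer or trimer.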